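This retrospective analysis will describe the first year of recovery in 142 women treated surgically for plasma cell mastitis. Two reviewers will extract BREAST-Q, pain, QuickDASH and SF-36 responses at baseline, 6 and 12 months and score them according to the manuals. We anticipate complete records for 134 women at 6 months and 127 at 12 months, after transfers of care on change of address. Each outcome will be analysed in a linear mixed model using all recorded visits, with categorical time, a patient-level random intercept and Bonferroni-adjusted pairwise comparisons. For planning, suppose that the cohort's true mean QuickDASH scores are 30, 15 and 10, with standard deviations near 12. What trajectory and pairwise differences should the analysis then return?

The analysis should return mean QuickDASH scores close to 30 at baseline, 15 at 6 months and 10 at 12 months, showing a large early fall in disability followed by a smaller one. The pairwise reductions should be about 15 points from baseline to 6 months, 20 from baseline to 12 months and 5 from 6 to 12 months. All three are expected to be significant after Bonferroni adjustment.

With a standard deviation of 12 and 127 to 142 women per visit, each mean will have a standard error of about 1 point. Assuming a within-patient correlation of 0.5, each difference will have a similar standard error, giving adjusted confidence intervals of roughly 2.5 points either side. Even the smallest difference would then lie between four and five standard errors from zero, against a threshold of about 2.4.

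The 15 women who transfer could distort this trajectory only if their recovery differed greatly from that of the others. A change of address gives little reason to expect that, and the mixed model uses their earlier scores to allow for differences already apparent before they left. Even if their missing scores were a full standard deviation worse than predicted, the cohort mean would be underestimated by only about 0.7 points at 6 months and 1.3 at 12 months. That would alter the 5-point difference by about 0.6, so these losses do not change the interpretation.

The result will be read as substantial recovery of upper-limb function over the first postoperative year, with three quarters of the gain achieved by 6 months. Both improvements from baseline reach or exceed the roughly 10 to 15 points usually considered clinically important, while the further 5 points represent a detectable but modest continued gain.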